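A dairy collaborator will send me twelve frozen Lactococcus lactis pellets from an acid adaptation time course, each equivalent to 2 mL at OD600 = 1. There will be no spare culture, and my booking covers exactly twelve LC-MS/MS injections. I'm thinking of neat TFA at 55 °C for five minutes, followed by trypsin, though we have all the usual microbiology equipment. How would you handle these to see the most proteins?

I would bead-beat all twelve. TFA suits several bacteria, but it can also lose most peptide identifications with no warning from viability plates or protein assays. Finding out how L. lactis responds would take a split culture and a comparison of peptide counts at equal loads, and you have neither the cells nor the injections.

Give each PBS-washed pellet 500 µL of buffered 8 M urea, unheated, and 0.1 mm silica beads. Set the homogeniser to 6.5 m/s for three 45-second runs, 90 seconds apart. Save the supernatant after 5 minutes at 10,000 × g, plating a little to check inactivation.

For digestion, load 20 µg protein onto 150 µg magnetic SP3 beads in 70% ethanol. Rinse with 80% ethanol three times, then acetonitrile once. Hold for an hour at 37 °C in 100 µL of 100 mM HEPES (pH 8.5) with 10 mM TCEP and 50 mM chloroacetamide. Continue overnight at 37 °C with 1:50 trypsin. After acidification and C18 desalting, use your twelve injections on equal amounts of these digests.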